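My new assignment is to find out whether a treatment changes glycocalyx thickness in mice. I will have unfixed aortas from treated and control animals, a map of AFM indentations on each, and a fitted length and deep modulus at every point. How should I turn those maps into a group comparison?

Most people would average the lengths straight away. But depleted patches fit short and roughly fivefold stiffer, so having more of them lowers the mean even when the surviving coat is unchanged.

I'll inspect log modulus versus log length, pooling if there's only a long, soft group. With two groups, I'll check that hyaluronidase pushes a paired sample's curves into the short, stiff one without much shifting either center, and stain otherwise. Given that confirmation, I'll try classifying sites, then compare coverage and covered-site length as separate results.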